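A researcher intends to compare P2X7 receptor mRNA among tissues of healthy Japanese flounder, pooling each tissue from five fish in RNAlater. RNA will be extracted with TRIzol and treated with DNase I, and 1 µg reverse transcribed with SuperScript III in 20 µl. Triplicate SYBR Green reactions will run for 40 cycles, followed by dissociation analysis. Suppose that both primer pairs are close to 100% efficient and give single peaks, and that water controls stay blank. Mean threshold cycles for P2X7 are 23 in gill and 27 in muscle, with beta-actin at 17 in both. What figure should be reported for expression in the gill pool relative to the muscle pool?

With both assays close to 100% efficient, each cycle represents a doubling. P2X7 lies 6 cycles behind beta-actin in gill and 10 behind it in muscle, giving a ΔΔCt of −4.

The main concern in comparing tissues is that beta-actin may itself differ between them and distort the ratio. Here, equal amounts of RNA gave the same beta-actin threshold cycle, so normalising to the reference and normalising to total RNA agree. A hidden difference would need an almost exactly offsetting error in RNA input or reverse transcription, which is unlikely.

Residual genomic DNA could inflate the weaker muscle signal, and water controls would not reveal it. After DNase treatment, however, it is unlikely to contribute much at cycle 27, while the single dissociation peaks argue against substantial primer-dimer signal.

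The figure to report is 2⁴, or about 16-fold higher P2X7 mRNA in the gill pool than in the muscle pool, normalised to beta-actin. This describes the two pools, with the triplicates reflecting technical precision rather than variation among fish.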